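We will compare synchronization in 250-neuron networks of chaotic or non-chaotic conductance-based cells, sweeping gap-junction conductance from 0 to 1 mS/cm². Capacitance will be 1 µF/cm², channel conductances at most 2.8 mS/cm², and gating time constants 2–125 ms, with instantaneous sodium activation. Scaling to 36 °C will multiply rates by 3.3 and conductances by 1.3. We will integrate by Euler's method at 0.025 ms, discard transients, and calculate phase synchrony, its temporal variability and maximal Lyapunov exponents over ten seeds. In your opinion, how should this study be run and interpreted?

The main numerical question is whether Euler error could create or suppress chaos, or shift synchronization. At 36 °C, the fastest gating time constant becomes 2/3.3, or about 0.6 ms, which spans 24 steps. The largest channel conductance becomes about 3.6 mS/cm², corresponding to a membrane time constant of about 0.27 ms. Even a generous total of roughly 10 mS/cm² gives 0.1 ms, or four steps, well inside the stability limit. Instantaneous sodium activation sharpens the upstroke, but with such small conductances the spikes remain much slower than in a classical squid axon model.

Errors will grow along an individual chaotic trajectory, as they do with any integrator. The measurements here are long-run statistics, however, and changing the conclusion would require the error to change the dynamical regime. Slight shifts in bifurcation boundaries are plausible, but a reversal of the overall comparison is unlikely.

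Coupling adds a faster decay rate that depends on connectivity. Euler stability requires total decay rates below 2/0.025, or 80 per ms. At 1 mS/cm² per junction, ten neighbours contribute at most about 20 per ms, leaving ample room. Trouble would require several dozen unnormalized connections per cell, so it should not arise in an ordinary sparse network.

The study can be run as planned with Euler's method at 0.025 ms, with a few points near transitions repeated at half the step as confirmation. Both populations should share connectivity and have comparable firing rates, and the sweep should be dense at low conductance, where the transition is likely. Synchrony should generally rise with coupling, and its temporal variability should peak at partial synchronization. Differences can then be read as properties of the models, with network chaos judged from the network's own Lyapunov exponent, since coupling can make non-chaotic cells collectively chaotic.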